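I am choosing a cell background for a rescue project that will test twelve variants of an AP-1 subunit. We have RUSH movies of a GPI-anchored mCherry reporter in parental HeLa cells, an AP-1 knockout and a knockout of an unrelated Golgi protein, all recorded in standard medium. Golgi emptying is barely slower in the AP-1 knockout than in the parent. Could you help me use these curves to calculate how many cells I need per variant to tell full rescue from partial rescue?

Hold off on the sample size, because this readout may score a dead variant as a full rescue. Without AP-1, cargo can escape in microtubule-dependent tubules at nearly normal speed, apparently unsorted. Imaging more cells will not remove that route.

First run a pilot with parental, knockout and wild-type-rescued cells, each with and without 10 µM nocodazole. Start the drug four hours before release and leave it on. Verify that stacks disperse and parental export continues. Record for two hours, mask all stacks, and check that arrival is comparable.

Obtain τ by fitting F(t) = A·exp(−t/τ) + C from the peak. If the knockout-to-parent ratio widens in nocodazole and wild type restores it, use that condition to score variants:

Rescue = (τ knockout − τ variant)/(τ knockout − τ wild-type rescue).

Base your power calculation on that gap and on variation between independent experiments. The score describes microtubule-independent export only, so do not treat it as a fraction of normal traffic. For interesting variants, co-release VSVG in drug-free cells and ask whether excess tubules containing both cargoes persist.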